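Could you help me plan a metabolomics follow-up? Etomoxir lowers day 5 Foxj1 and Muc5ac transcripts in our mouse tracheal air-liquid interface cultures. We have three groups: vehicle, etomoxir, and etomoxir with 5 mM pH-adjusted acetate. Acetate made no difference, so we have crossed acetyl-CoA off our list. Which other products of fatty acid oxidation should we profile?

Keep acetyl-CoA on your list. At 5 mM, acetate itself can block airway differentiation, possibly through feedback on fatty acid oxidation, hiding a rescue despite delivering acetyl-CoA. Evidence is limited, so before profiling, repeat with an acetate-only group, matching pH and sodium. If its markers fall, seek a harmless dose and retry.

Separately, inhibit SLC25A1 and ATP citrate lyase individually, without etomoxir, and score ciliation around day 10. Restricting cytosolic acetyl-CoA this way can reduce ciliation, but laboratories disagree. Before believing a negative, confirm reduced histone acetylation and try knockdown or BMS-303141.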